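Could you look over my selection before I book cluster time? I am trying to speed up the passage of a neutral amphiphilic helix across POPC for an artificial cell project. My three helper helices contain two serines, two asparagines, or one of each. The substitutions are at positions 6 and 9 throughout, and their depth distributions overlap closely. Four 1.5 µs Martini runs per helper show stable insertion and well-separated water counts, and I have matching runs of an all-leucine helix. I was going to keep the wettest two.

Go ahead with those two. Water misranks helpers when polar residues differ in depth, since central ones deplete lipid tails without hydrating the core. Yours all lie at matching depths, so that concern does not apply.

Order them by mean water beads within 2.5 nm of the helix laterally and 2.0 nm of the midplane vertically, minus the all-leucine value. Findings elsewhere are mixed on how well these screens predict crossing, so use some of your booking to check that the wetter helper really gives the lower barrier.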